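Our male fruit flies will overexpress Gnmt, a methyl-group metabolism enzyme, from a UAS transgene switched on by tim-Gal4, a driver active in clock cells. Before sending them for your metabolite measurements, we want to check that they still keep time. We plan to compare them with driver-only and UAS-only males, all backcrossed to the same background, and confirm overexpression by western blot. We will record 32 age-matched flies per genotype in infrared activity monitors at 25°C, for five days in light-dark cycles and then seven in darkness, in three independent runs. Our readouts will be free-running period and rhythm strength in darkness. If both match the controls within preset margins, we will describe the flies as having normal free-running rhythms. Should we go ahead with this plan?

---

Either transgene could affect the clock without any extra Gnmt. Gal4 in clock cells can shift the period slightly, and a UAS insertion can leak or disrupt a neighbouring gene. Each of those effects would also appear in the corresponding single-transgene control, though, and backcrossing removes most other genetic differences. If the overexpressing males match both controls, there is little room for such an artefact to mislead us.

Could we miss a real change through imprecision? Three runs of 32 give us 96 flies per genotype. Supposing that 80 provide usable records and individual periods have a standard deviation of half an hour, the standard error of a difference between genotypes is about 0.08 hours, or five minutes. Variation between runs will add something, but the repeats let us see it. Seven days in darkness is also long enough, since a half-hour change in period accumulates into three and a half hours of drift. Because we require agreement within preset margins, we are asking for positive evidence of similarity, and a weakened clock with an unchanged period would show up in rhythm strength.

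A silent transgene would give us a normal result for a trivial reason, but the western blot addresses that. It will not identify individual pacemaker neurons, yet tim-Gal4 is active in those cells, and our claim concerns whether these particular flies keep time, which we measure directly.

We might also wonder whether normal activity could conceal altered clocks in peripheral tissues. It could, because locomotor rhythms are driven mainly by brain neurons. However, normal free-running rhythms is the usual description of exactly this behaviour, and it makes no promise about every tissue or metabolite. Scoring in darkness also prevents direct responses to light from passing for a working clock.

We can be confident that this design supports the statement we intend to make, as none of these concerns undermines it. We should go ahead as planned.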